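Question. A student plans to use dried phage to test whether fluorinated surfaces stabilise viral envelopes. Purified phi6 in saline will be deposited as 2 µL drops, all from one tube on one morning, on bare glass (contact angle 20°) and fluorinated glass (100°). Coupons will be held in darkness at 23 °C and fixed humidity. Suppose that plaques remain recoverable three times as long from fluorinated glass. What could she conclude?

Model answer. Variation between virus preparations can be dismissed, since a single tube supplies every coupon. What the design leaves free is the size of the patch that receives the dose. When a process responds to amount per unit area, two groups with the same total can behave differently simply because one is packed more tightly.

The drop spreads to roughly 12 mm² on bare glass but beads on roughly 2.5 mm² of the coating. For virus dried from saline on glass, a tenfold fall in density shortens survival about fivefold. A nearly fivefold density gap could therefore account for a threefold advantage, and she would be attributing to envelope chemistry something that geometry can explain.

She could conclude only that these particular drops last longer on the coating. Identical drops are not equivalent inocula when wettability differs. To test her idea, she should match infectious units per wetted area, preferably by confining the same dose and volume to equal areas, and include a tenfold lower density on each surface. She should then plot log survival time against log density. One shared curve would suggest that density explains the ranking, while separation at equal density would suggest a further material effect.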